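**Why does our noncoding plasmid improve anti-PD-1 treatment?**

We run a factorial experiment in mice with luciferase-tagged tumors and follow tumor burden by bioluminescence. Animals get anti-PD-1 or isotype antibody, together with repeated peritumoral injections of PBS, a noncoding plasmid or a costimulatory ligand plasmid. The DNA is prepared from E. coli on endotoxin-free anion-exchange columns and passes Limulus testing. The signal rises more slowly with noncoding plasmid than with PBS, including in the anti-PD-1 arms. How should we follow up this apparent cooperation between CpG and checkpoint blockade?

First find out whether the DNA is responsible. Column-purified plasmid may bring along bacterial immunostimulants that are invisible to Limulus testing, even below 0.1 EU/ml. Injected beside a tumor, they could supply the adjuvant effect you are assigning to CpG. Your factorial design cannot separate the two, because every dose of DNA also delivers whatever came with it.

Triton X-114 phase separation can strip out most of this activity while preserving the sequence. Apply it equally to both plasmids, with endotoxin-free solutions.

To condition the detergent, mix one volume with ten of TE at pH 8.0. Six hours at 4°C followed by a night at 37°C gives a lower detergent layer, which you collect without the hazy interface. Go through that cycle three times and keep the product at 4°C.

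Make the plasmid 0.8 mg/ml in TE and bring it to 0.3 M sodium acetate, pH 5.2. Vortex with 0.03 volumes of conditioned detergent, chill on ice for 15 minutes, and incubate for ten minutes at 37°C. Spin at room temperature (400 × g, two minutes), since cold undoes the separation. Carry the upper phase into a fresh tube, for three passes altogether.

Recover the DNA with 0.7 volumes of room-temperature isopropanol, centrifuge, and wash the pellet in cold 70% ethanol. Let it dissolve in TE at 4°C over one to two days, and make up doses in PBS.

Now image mice given PBS, unextracted noncoding plasmid or extracted plasmid from the same lot, with and without anti-PD-1. Keep dose and supercoiled content equal, and compare the time courses. This check matters because the evidence is sparse and the contaminant has not been identified. Loss of the benefit points to the preparation, whereas persistence makes DNA sensing worth pursuing. Use the extracted noncoding plasmid as your reference from then on.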